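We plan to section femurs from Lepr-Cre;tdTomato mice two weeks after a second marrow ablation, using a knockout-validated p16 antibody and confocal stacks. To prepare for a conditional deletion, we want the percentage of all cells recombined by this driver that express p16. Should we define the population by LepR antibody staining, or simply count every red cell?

Most people would question the p16 antibody, but your knockout validation addresses that. More interesting is your use of an indelible mark, which records a cell's history whatever it later becomes. Such marks mislead when history is read as present identity. After repeated ablation, red cells include adipocytes, which hold most of the lineage's p16, so calling the pooled result stromal senescence would be wrong.

Your question, however, is about history itself. An adipocyte descended from a recombined stromal cell would inherit a deletion too, and belongs in your denominator. LepR staining would miss any descendants that have stopped making the receptor.

Count every red cell. For each mouse, divide the p16-positive red cells by the total, and report that as the p16-positive percentage of the Lepr lineage.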